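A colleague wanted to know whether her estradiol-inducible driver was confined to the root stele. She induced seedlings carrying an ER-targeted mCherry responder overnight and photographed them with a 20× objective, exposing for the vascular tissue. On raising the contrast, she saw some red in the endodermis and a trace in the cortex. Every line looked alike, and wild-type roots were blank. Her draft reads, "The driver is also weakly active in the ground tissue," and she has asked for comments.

She has counted each fluorescent cell as induced, which fails if part of the reporter travels. An ER-targeted construct can also make free mCherry, small enough to leave the stele through plasmodesmata. All her lines would share that behavior, and blank wild-type roots cannot reveal it.

The most useful next step is to look inside the ground tissue cells. She should collect thin optical sections through their nuclei at high magnification, letting the stele saturate if necessary, and score each layer separately. Dark nuclei outlined by an ER network would support her sentence, provided the signal was not inherited through division. Red nuclei and cytoplasm that weaken outward from an ER-labeled stele would point to movement. A glow running across cell walls would suggest spillover.

If she finds only free protein, the draft should say that these layers probably receive mCherry from the stele, although low induction remains possible. She can then put ER-targeted YFP under the same driver. Loss of the outer signal at similar sensitivity would indicate a probable reporter artifact.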